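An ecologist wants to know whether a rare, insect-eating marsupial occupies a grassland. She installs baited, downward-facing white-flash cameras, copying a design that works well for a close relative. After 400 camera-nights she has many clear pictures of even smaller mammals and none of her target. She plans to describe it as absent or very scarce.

All her confidence comes from other species.

**Why does that matter?** Residents may rarely approach working cameras. For Julia Creek dunnarts, expect roughly a tenth of the nightly box-trap detection rate.

**What should she measure?** Labs report mixed results, so she should check her setup at occupied sites, dividing independent target detections by working camera-nights to obtain p.

**What if p were 0.001?** Her chance of any detection would be 1 − (1 − p)^400, about a third. She should report that figure and infer neither absence nor scarcity.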